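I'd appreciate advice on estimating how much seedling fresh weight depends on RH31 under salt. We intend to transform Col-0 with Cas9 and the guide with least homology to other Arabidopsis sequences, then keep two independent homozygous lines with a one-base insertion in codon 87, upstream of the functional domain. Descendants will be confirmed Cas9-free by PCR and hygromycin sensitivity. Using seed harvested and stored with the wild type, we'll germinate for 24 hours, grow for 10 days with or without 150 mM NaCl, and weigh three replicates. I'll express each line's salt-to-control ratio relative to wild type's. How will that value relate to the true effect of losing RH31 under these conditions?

If the estimate proved wrong despite correct genotypes, Cas9-free plants and matched seed, the likeliest explanations would be that the lines carried another relevant mutation or that they still made functional RH31.

PCR and hygromycin sensitivity cannot reveal mutations left behind by Cas9 or transformation. To mislead, however, such a mutation would have to affect salt growth appreciably and do so similarly in both independent lines. Random transformation damage is very unlikely to meet that condition. A shared guide could cut the same off-target site twice, but it was chosen for minimal homology, and Cas9 rarely cuts poorly matched sites in Arabidopsis. Agreement between the lines would make this explanation remote.

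Genotyping also cannot show that the protein is absent. Translation from a downstream start codon, or splicing around the insertion, could preserve the functional domain and make the effect look too small. This would require a substantial amount of active protein. Reinitiation after translation of about 90 codons is generally inefficient, and nothing given suggests an alternative transcript. A frameshift at this position is most likely a null.

The value should therefore approximate the true salt-specific effect of losing RH31, with no substantial bias expected in either direction. Storing the seed together limits differences in seed age, and dividing by control weight removes any proportional growth defect common to both media. A value of 1 means no additional dependence under salt, while 0.7, for example, means that the mutant retains 30% less of its control weight than wild type does. Both lines should be reported separately, together with their control weights, since a general growth effect cancels from the ratio. The estimate applies to establishment and growth over ten days at 150 mM NaCl, with related helicases still present.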